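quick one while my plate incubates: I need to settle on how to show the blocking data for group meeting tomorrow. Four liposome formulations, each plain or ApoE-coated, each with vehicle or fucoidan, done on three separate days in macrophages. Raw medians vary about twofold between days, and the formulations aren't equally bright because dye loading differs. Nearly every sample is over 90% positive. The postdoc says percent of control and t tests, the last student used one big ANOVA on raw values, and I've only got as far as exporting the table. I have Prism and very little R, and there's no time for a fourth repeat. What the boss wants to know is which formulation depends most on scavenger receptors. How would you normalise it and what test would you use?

Show percent of matched vehicle, but test the log ratios. Subtract the cells-only median, average technical replicates, then divide fucoidan by vehicle for each formulation, coating and day. This cancels dye loading and daily scaling. Ignore percent positive, which is saturated.

In Prism, enter the log ratios in a Grouped table with formulations as rows, coatings as columns and days as subcolumns. Run a two-way repeated measures ANOVA with both factors matched by day, then Tukey comparisons between formulations within each coating. That directly tests whether blocking differs.

Plot all three days as points, plain beside coated, with the geometric mean and a line at 100%. The lowest formulation is the most fucoidan-sensitive, your proxy for scavenger receptor dependence. Saturating fucoidan can raise uptake of some bare particles, so if your plain liposomes exceed 100%, blocking of the coated ones may be masked. In that case also compare coated/plain ratios, a rough guide that assumes equal enhancement. With three repeats, call close rankings unresolved.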